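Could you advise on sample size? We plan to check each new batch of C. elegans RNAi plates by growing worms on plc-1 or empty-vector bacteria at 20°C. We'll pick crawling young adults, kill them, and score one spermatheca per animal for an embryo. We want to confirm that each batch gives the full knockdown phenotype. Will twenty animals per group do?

Your numbers depend on whether an endpoint can reveal the loss of one component, since another route to that endpoint can erase the difference. In this organ, a knockdown can leave occupancy normal yet fail most transits in immobilized worms, possibly because crawling helps push embryos through.

For that to hide anything, moving worms must actually clear their embryos. Your knockdown is plc-1, which gives nearly 100% occupancy however freely they have crawled, against roughly a fifth in controls.

Twenty per group is ample for that gap, and you needn't book time for filming. Count both groups for every batch, and pass the plates when nearly all plc-1 spermathecae are occupied and the controls stay low.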